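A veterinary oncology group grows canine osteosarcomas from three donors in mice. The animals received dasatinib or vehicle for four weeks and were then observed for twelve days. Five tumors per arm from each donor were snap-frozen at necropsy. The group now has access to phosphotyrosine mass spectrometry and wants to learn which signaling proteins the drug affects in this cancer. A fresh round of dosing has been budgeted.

Profile the stored tumors before treating more animals. Dasatinib leaves plasma within hours, which makes a twelve-day gap seem disqualifying. After weeks of treatment, however, xenografts can show reduced phosphorylation of its targets for another one to three weeks, even while regrowing.

Label the digests with isobaric tags, and enrich with phosphotyrosine antibodies followed by metal affinity. Search against both dog and mouse proteins, remembering that shared peptides may come from either. Divide each channel by its median in the immunoprecipitation supernatant, since centering the phosphopeptides themselves could remove a widespread decline.

For every site, compute log2(treated intensity / mean vehicle intensity) within a donor. Test across donors with Benjamini–Hochberg correction, and verify the direction in each. Look for Src family kinases falling together with substrates such as tensin and with other targets such as DDR1. Check whether tumor size, protein abundance or immune content accounts for the change.

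The evidence for persistence is narrow and comes from human breast cancer xenografts. Let the canine samples establish its size here, and add earlier collections if they show nothing.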